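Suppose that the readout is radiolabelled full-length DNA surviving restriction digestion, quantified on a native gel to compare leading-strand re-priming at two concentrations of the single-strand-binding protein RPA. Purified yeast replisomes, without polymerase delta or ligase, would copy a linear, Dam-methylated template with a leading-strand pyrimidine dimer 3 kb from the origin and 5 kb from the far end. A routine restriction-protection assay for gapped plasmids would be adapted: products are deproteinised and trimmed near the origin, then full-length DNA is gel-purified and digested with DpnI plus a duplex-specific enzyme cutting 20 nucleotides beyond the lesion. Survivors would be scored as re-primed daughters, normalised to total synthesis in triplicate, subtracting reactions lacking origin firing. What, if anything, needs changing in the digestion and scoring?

I need survival to mean re-priming, so I'll follow each kind of molecule through the digest. Unreplicated template is fully methylated and falls to DpnI, while the no-firing subtraction covers origin-independent labelling. Hemimethylated daughters should resist a limited DpnI digest. Forks still stalled are branched and should be excluded by gel purification. Lesion bypass or undamaged template gives duplex at the test site, which is cut.

A re-primed leading daughter has a gap from the dimer to the new primer. That should usually cover a site only 20 nucleotides on, so it survives as intended.

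But what if the helicase carries on and nothing re-primes? On a linear template it can unwind the remaining 5 kb and run off the end. That releases a daughter with 3 kb of labelled duplex and a 5 kb single-stranded tail. It is hemimethylated and uncuttable at the test site, so it survives too. Its parental strand is full length, and I can't count on a native gel separating it from gapped daughters. It also depends on origin firing, so subtraction leaves it in. Protection therefore reports single-stranded DNA at the site, whether or not synthesis resumed beyond it.

Lagging daughters could also survive. Without polymerase delta or ligase, gaps between Okazaki fragments may cover the site. RPA can affect both unwinding and priming, so neither false signal need be equal at the two concentrations. Normalising to total synthesis won't fix that, and the apparent effect could even run the wrong way.

I need positive evidence of leading synthesis downstream. Cutting at a distal site would show duplex there, but lagging daughters would also be cut. Strand length can separate them, since restarted leading synthesis should be continuous over kilobases, whereas unligated Okazaki fragments should mostly be shorter.

So I'll keep the initial digest but stop scoring survivors as re-primed. I'll cut them at two downstream sites about 2 kb apart, towards the far end, and run a denaturing gel. The discrete labelled strand spanning those sites, normalised to total synthesis, will measure re-priming upstream of that interval. At both RPA concentrations, I'll run an undamaged template through the same procedure to check that long Okazaki fragments or incomplete digestion don't produce that band.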